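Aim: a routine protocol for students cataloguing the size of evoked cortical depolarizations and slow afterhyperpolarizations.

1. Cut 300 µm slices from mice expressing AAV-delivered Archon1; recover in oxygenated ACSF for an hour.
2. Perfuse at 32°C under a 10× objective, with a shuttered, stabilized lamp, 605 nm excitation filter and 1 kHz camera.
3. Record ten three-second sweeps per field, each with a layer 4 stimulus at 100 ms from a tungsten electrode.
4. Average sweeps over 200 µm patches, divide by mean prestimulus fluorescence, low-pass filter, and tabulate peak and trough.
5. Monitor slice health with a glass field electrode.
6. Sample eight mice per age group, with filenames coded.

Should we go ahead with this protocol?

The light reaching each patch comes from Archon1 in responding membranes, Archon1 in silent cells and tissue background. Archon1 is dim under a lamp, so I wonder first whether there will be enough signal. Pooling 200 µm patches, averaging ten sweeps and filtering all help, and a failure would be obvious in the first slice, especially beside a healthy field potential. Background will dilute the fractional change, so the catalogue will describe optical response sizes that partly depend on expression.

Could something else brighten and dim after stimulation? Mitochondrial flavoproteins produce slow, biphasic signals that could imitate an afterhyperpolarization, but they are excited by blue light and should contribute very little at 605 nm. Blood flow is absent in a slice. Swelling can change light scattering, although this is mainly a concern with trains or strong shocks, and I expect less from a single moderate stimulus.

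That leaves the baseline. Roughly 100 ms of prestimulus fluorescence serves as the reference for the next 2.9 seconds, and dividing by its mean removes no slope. Is there any reason to trust it to stay flat? Stabilizing the lamp does not stop the sample fading. Archon1's reputation for photostability comes from single cells under laser light, whereas these patches combine weakly excited indicator with tissue background that may itself bleach, so the reputation offers little assurance here. Population responses are small, and a fade of even a few percent could exceed them. It would recur in every sweep, survive averaging and filtering, and be tabulated as a slow afterhyperpolarization, even in a healthy slice that had none.

I would not go ahead as written. In every field, interleave ten stimulus-free sweeps with identical illumination and subtract their normalized average before measuring peak and trough. Then check that this correction flattens a separate unstimulated sweep, and accept only troughs clearly larger than the residual.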